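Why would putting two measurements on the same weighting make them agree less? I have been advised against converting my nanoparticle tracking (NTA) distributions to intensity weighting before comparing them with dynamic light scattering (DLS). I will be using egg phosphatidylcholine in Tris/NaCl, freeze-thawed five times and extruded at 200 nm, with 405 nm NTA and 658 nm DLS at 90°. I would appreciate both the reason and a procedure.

The effect is clearer than its cause. In vesicles like yours, thin-shell conversion does little to bring the means together, and it leaves the relative variance (RV, variance over squared mean) typically about 40% short of the DLS polydispersity index (PDI). This is most evident after freeze-thawing, and it can carry a polydisperse sample under the 0.1 cutoff for monodispersity.

The likely reason is that the weighting acts as a window. Small vesicles scatter weakly, while interference across a large shell reduces the light it sends to the detector, so both tails are suppressed. Alternatively, NTA may miss or undersize large vesicles, or multilamellar vesicles may break the thin-shell assumption, in which case the better agreement without conversion is partly coincidence. Under either account, the unconverted comparison works as an empirical cross-check, although it does not establish the true width.

Here is how to run it.

1. Start with three DLS acquisitions of 1 min each, and obtain diameter and PDI by cumulants.
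2. Capture three NTA videos of 30 s each.
3. Remove short tracks, whose noisy displacements broaden the distribution.
4. Fit the remaining tracks by iterative maximum likelihood. Give every size bin equal weight initially. Share each track among the bins in proportion to the current weight times the likelihood of its mean squared displacement at that size, then average those shares over tracks to get new weights. This agrees with PDI better than direct track sizing, and about as well as a lognormal fit without imposing a shape.
5. Repeat until chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%.
6. Calculate the mean and RV from those final number weights.

For your egg lipid vesicles, report that mean against the DLS diameter and that RV against PDI, expecting on average about half the width gap that conversion would leave.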